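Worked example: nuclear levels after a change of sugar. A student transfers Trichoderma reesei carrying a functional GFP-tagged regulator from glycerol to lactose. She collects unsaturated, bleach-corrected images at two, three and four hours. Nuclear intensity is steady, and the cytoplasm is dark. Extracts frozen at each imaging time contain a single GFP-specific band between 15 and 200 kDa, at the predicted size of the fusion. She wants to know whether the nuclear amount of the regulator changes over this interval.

Fluorescence overstates the amount of a transcription factor when the factor is degraded and its GFP survives, particularly where the released tag appears to remain in nuclei. In that event, extracts contain GFP-bearing fragments, typically near 27 kDa. Here the matched samples cover that size range and contain only the full-length fusion. Essentially all the GFP is still attached to the regulator, so nuclear brightness is a reasonable measure of its nuclear amount.

The analysis therefore proceeds in the ordinary way. Outline each nucleus, and calculate its corrected intensity as the summed pixel intensity minus the product of its area and the mean local background. Use the same acquisition settings throughout. Average the nuclei within each culture, divide by that culture's two-hour value, and plot the means and uncertainty across independent cultures.

A flat curve supports the conclusion that the nuclear amount remained approximately constant from two to four hours, within the precision of the measurement. The student can report this directly, noting that the fusion was intact at every time examined.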